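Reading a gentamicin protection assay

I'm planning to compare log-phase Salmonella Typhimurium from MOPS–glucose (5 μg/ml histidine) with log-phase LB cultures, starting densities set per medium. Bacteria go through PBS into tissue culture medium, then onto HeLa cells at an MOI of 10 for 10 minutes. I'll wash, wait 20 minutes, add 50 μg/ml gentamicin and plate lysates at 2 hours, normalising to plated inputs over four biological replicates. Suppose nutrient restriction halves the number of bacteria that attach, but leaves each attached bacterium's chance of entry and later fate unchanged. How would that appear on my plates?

Let's start with what makes a colony: a bacterium that escaped gentamicin and was alive at lysis. We can write recovery per input as the fraction attaching, times the chance of entry, times survival and growth up to 2 hours. We are halving the first term and holding the others fixed, so we need to know whether anything else contributes enough to blur that.

Could the cultures be at different growth stages? Salmonella grows more slowly in MOPS–glucose, and invasion gene expression depends on growth stage. But we have set starting densities separately to harvest both in log phase, and plated inputs correct for differences in viable dose. Any remaining effect on entry or survival is excluded by our supposition.

Now imagine that nothing entered at all. We would see only extracellular bacteria that survived both washing and gentamicin. To pull a ratio of 0.5 up to even 0.6, a shared background would have to equal a quarter of the true LB signal. Roughly 90 minutes at 50 μg/ml should kill susceptible bacteria by several logs, and both sets meet the drug in the same rich medium. With an invasive strain, that floor should be far too low to matter. The 20-minute wait also lets attached bacteria finish entering equally in both arms.

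So we should see about half as many colonies per input bacterium from the MOPS cultures. If LB gave 1% recovery, for illustration, MOPS would give about 0.5%. Those plates would look the same if attachment were normal and entry or early survival were halved. To locate the defect, we would also measure cell-associated bacteria straight after the wash: that count should be halved too, leaving the ratio of protected to associated bacteria unchanged.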